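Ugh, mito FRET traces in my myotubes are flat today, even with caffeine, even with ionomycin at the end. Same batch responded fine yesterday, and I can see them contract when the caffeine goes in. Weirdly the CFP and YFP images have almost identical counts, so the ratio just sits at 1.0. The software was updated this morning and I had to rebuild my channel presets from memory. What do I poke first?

Poke the emission settings in your rebuilt presets first, because you're very likely recording the same channel twice. Nearly identical counts and a ratio stuck at 1.0 through ionomycin are just what that produces, and the contractions show that calcium release is fine.

Both channels need CFP excitation, around 430 to 440 nm (or your usual laser line), through the same CFP dichroic. Only the emission should change, from roughly 460 to 500 nm for CFP to 520 to 550 nm for FRET. Check these in order:

- Both presets may point to the same emission filter or detector band. Correct the duplicate, but avoid the stock YFP preset, which excites YFP directly and won't report FRET.
- The update may have lost the filter wheel connection or renumbered its positions. Toggle between channels and watch or listen for movement. If nothing moves, reload the hardware configuration and restart the controller.
- If you use an image splitter or two cameras, both channels may be assigned to the same half or camera. Reassign them and recheck alignment.

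For a quick test, compare a raw image pair with yesterday's. If today's channels differ only by noise, you're taking two exposures through the same optics. If they match pixel for pixel, the software is duplicating one image, so fix the channel assignment.

Yesterday's files probably hold your old filter positions, exposures and binning in their metadata. Read it with Bio-Formats in Fiji, or use your software's option to reuse settings.

Then try a fresh dish, since the ionomycin-treated ones are spent. The resting ratio should be near yesterday's, and caffeine should push YFP up and CFP down. If switching still fails, move the emission filter manually to confirm the fault and ask for a driver fix or rollback. Today's duplicated recordings won't yield a ratio, so plan to repeat them, and export the presets once they work.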